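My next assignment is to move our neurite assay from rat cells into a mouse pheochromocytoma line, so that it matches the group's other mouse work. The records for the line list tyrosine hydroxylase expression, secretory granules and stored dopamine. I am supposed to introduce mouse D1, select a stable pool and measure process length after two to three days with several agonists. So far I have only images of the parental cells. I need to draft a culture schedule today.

I must keep the new receptor blocked while the cells grow, then remove their dopamine supply when I test agonists. D1-expressing PC12 cells sprout without treatment, apparently in response to their own dopamine, and selection does not stop them. My mouse cells have the same ingredients, so a simple comparison with vehicle could bury a real effect.

That expectation comes from one rat-derived line. I will split off some unblocked D1 cells and first see whether they grow more neurites than the parent, and whether SCH-23390 lowers that baseline.

If so, I will continue with the main pool, kept in 10 µM haloperidol from transduction through seeding. The morning after seeding, I will wash well to free the receptor and add 10 µM reserpine to stop vesicles loading dopamine. It stays in every assay well for the 48–72 hours, or spontaneous growth could return. I will report length per cell with agonist minus length per cell with vehicle, both under reserpine.

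These concentrations may need adjusting. I want healthy cells that still extend neurites with 10 µM SKF81297.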